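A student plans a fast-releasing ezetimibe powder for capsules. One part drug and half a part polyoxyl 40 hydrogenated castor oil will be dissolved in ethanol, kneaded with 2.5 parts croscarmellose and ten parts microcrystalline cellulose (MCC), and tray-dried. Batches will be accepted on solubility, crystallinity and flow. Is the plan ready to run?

Observe that a handling aid is dried with the active ingredient, and that no test measures a rate. Drying fixes how components sit together, so powders of identical composition can dissolve at different speeds. Here the aid is MCC, and a slow batch could pass all three tests: high solubility and low crystallinity do not guarantee fast release.

The plan needs revising. Drying with MCC can either hasten or delay release relative to a dry blend. For ezetimibe, adding it last can about double the amount dissolved at ten minutes, although findings vary between laboratories.

The student should knead the solution with croscarmellose only, dry at 40 °C for a day, sieve to 0.3–0.85 mm, and then add the MCC. To confirm the choice, she should measure early dissolution alongside a dry blend and the same composition dried with MCC, sieved to the same fraction.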